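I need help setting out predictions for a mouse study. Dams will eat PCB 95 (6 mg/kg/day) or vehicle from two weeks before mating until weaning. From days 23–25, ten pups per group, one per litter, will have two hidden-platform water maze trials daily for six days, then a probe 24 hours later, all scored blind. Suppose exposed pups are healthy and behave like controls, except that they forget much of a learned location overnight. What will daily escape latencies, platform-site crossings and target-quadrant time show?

Escape latency reflects swimming, vision and motivation as well as memory, and developmental PCB exposure could in principle affect any of them. Cool water could also tire or chill small pups disproportionately. To explain the results, however, these effects would have to differ appreciably between groups, whereas the pups are stipulated to be healthy and otherwise like controls. Vehicle and handling are shared, and two daily trials impose little fatigue. Swim speed and a visible-platform test can document this, but the prediction is unaffected.

A second consideration is whether the schedule exposes overnight forgetting. Each day's first trial depends on retention from the previous day, while the second benefits from a recent visit to the platform. Averaging them dilutes the deficit, but with only two trials, half the measurements still test overnight retention directly. The 24-hour probe does so again. Twelve trials is modest training for weanlings, so controls must show a quadrant preference for the probe to be informative, but some learning is reasonable to expect.

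Latencies should therefore be similar on day 1 and then diverge. Controls should improve steadily across days. Exposed pups should improve from the first trial to the second, then lose much of that gain by the next morning, producing a sawtooth by trial and a shallower decline in daily means. They should still improve somewhat, because they retain some spatial information and learn to leave the wall and climb onto the platform. The gap should be clearest on the first trials of later days.

In the probe, exposed pups should cross the platform site less often and spend less time in the target quadrant, nearer the 25% chance level, while controls exceed it. Crossings will be the noisier measure because counts are low. Plotting the two daily trials separately will best distinguish forgetting from slow acquisition.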